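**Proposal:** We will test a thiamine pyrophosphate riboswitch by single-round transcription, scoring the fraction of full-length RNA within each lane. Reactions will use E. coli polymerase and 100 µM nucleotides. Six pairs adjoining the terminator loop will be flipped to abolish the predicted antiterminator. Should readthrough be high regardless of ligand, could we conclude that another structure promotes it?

**Review:** Uneven loading, the customary objection, is dealt with by your within-lane ratio.

My concern is that several substitutions fall in an element with two roles, where they can disable more than intended. In the protein TKS5, a double mutation supposedly specific for lipid binding also abolishes a protein association, misleading people about what recruits it to membranes.

Here the extra loss would be termination, and you might invent a new structure to explain a leaky hairpin. Four loop-end flips impair one purine riboswitch terminator in cells, despite identical pairing, GC content and U-tract. The mechanism is unknown, and your terminator needs its own test.

Please add flips singly from both ends of the overlap, and transcribe every variant without its aptamer and upstream antiterminator strand too. Suspect another fold only if that isolated terminator works normally. Judge the original model by whether the smallest disruptive mutants with normal terminators lock the switch off.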